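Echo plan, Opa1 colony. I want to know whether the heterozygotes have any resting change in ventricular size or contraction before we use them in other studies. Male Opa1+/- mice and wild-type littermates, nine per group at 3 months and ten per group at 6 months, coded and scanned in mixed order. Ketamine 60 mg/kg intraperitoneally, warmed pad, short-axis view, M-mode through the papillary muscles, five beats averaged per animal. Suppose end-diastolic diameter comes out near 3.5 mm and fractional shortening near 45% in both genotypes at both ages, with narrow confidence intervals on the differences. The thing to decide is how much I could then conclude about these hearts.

M-mode records the distance between the ventricular walls at one level, and fractional shortening is the proportional change in that distance during a beat. It responds to loading and heart rate as well as to the muscle itself. Hearts with no resting defect would give just what is supposed here: matching, physiologically reasonable diameters and shortening.

A genotype difference in heart rate under anaesthesia could alter filling and conceal a defect. To do so, however, it would have to offset the defect closely in both diameter and shortening, at both ages. Ketamine alone at this dose is light sedation, with much less cardiac slowing than ketamine with xylazine, and the mice are warmed and scanned in mixed order. Shortening near 45% also argues against substantial depression. Such cancellation is unlikely, and heart rates can be read from the existing traces.

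A single plane could also miss a regional abnormality, but an inherited mitochondrial defect in uninjured hearts should act diffusely, making the papillary level representative.

The supported conclusion is that male Opa1+/- mice have no appreciable change in resting left ventricular diameter or systolic shortening at 3 or 6 months under these conditions, with differences beyond the narrow confidence limits reasonably excluded. That is a sound baseline for the planned studies. It does not establish normal mitochondria, diastolic function, tolerance of stress or ischemia, or function at later ages.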